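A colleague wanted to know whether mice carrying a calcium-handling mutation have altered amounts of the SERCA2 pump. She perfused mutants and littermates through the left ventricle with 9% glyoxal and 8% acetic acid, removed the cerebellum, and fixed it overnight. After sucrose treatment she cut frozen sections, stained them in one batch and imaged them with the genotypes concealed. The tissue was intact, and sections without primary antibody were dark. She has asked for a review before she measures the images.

Her preparation is suitable, and she can go on to the measurements.

This recipe would deserve a challenge if the sections were heart muscle. There, acetic acid can remove glyoxal's advantage for intercalated disc proteins, and the concentrated formulation makes the organ brittle, shrinks its fibers and destroys sarcomere staining. For that tissue, one starts with 3% glyoxal in PBS and treats acid and ethanol as separate, optional tests.

In her experiment the ventricle was only the route for perfusion. The organ she collected was the cerebellum, and acidified glyoxal is an established, effective fixative for brain. SERCA2's familiar role in cardiac muscle does not change that, because the concern follows the tissue being stained. Nothing in her sections suggests a fixation fault, so there is no reason to use more animals on another recipe.

She should outline matching regions of the Purkinje cell layer, subtract background, and average the sections from each mouse. She can then reveal the genotypes and compare the groups with the animal as the unit of analysis.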